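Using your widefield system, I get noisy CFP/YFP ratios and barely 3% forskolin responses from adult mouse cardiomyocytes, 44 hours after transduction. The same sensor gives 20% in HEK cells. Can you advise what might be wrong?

My best bet is background fluorescence diluting a weak sensor signal, especially if your medium contains blebbistatin. The HEK result suggests that the sensor and optics are fine. I would consider these causes in order:

1. Blebbistatin, if you use it, fluoresces under CFP excitation, lingers in cells and becomes phototoxic in blue light. Culture with 25 µM para-aminoblebbistatin instead, or use 10 mM BDM and wash it out for 15 minutes before imaging.
2. Expression may be low relative to the myocytes' strong autofluorescence. Image in Tyrode's solution and choose rods at least three to five times brighter than untransduced cells. Subtract background and mean autofluorescence from each channel before calculating ratios. If all cells are dim, try threefold more virus.
3. Phosphodiesterases may be limiting the cAMP rise. Apply 10 µM forskolin with 100 µM IBMX to find the maximum response.
4. The cells may be deteriorating or moving. Use quiescent, clearly striated rods on laminin, check channel alignment and average over the whole cell.

The quickest test is to image untransduced myocytes cultured with and without your inhibitor, alongside transduced cells, at identical settings. Extra brightness with the inhibitor implicates the drug, while similar brightness in all three points to poor expression. If the transduced cells are much brighter than both controls, add forskolin and then IBMX. A large further change implicates phosphodiesterases. Watch the individual channels too, since real FRET changes move CFP and YFP in opposite directions, whereas movement usually shifts them together.

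For your next session, start with 2 × 2 or 4 × 4 binning and 100 to 200 ms exposures every five to ten seconds. Record two minutes of stable baseline, and use the same bleed-through correction as for your HEK cells.

If bright, healthy cells still respond weakly, the sensor may have a smaller range in myocytes or be nearly saturated at rest. I would then try one with a larger dynamic range, such as Epac-S-H187.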